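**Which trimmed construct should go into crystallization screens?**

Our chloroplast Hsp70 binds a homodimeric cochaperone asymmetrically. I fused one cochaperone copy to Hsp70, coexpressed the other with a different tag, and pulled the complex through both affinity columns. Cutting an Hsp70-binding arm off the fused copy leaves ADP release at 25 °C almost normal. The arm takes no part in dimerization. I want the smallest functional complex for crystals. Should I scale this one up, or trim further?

**Best answer**

Hold off on both until you know that the trimmed complex stays in one piece at 25 °C. Your choice assumes the arm is unnecessary, and the rate cannot yet tell you that.

An arm that grips Hsp70 can stabilize the entire assembly without touching the dimer interface. Remove it, and the unfused copy may leave after purification and pair with others like it. Those are wild-type cochaperone dimers, which could stimulate your Hsp70 from solution. You might be screening a mixture after discarding the very contact you need.

Here is how I would choose.

1. Make the full-length complex, each single arm deletion and the double deletion. Include Hsp70 alone and Hsp70 mixed with unfused cochaperone.
2. Put early and late fractions from your second column on a gel. Doubly tagged homodimers stick longer, so a late surplus of the unfused copy suggests reshuffling. Keep only early fractions with equimolar chains.
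3. Gel-filter in the cold and assay straight away. Chilling seems to help, but separation can resume.
4. Run size exclusion with multiangle light scattering on all four at 25 °C in assay buffer. This is the deciding step. Look for free dimer and material around double the intended mass. Use measured masses, because floppy arms shift elution.
5. Compare nucleotide binding, release and ATP turnover. Be wary if they disagree, or if your mutant behaves like the unfused wild-type mixture, since intact fusions can exchange faster.
6. Scale up a deletion only if it is both active and a single species of the right mass. That may be the opposite deletion. If both hold together without swapping subunits, compare their rates directly.

Any rate from an unstable preparation, high or low, describes a mixture. How much free dimer would compensate in your system is unknown, but adding increasing amounts to the double deletion will show whether it can.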